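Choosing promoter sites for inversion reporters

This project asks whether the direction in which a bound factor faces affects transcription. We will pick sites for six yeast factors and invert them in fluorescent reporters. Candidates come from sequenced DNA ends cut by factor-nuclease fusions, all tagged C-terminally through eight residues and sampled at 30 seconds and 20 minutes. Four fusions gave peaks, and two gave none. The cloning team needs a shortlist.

1. Retag the two silent factors using about 33 linker residues, including 3×FLAG, before excluding them. Short linkers can abolish cutting, probably through insufficient reach.
2. Make that cassette the shared default. Evidence is limited, so compare lengths for each protein.
3. Where cuts are symmetric, consider tagging the other terminus, favoring the end nearest DNA. Shortening need not reveal direction.
4. Shortlist sites from the 30-second samples, reading orientation at strong motifs (p < 0.001). Validate late, poor-motif peaks independently before building reporters, because they may be nonspecific.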